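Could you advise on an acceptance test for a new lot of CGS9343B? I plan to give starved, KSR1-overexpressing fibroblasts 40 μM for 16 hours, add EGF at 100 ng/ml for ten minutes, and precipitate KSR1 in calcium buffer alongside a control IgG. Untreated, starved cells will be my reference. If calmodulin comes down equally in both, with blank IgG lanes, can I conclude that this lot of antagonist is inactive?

Blank IgG lanes would dispose of the obvious concern, that calmodulin simply sticks to the beads. What troubles me is that your test sample gets both a trigger and a blocker, while your reference gets neither. Whenever a blocker cancels what a trigger does, those two samples match. Complete success then reads as no effect at all.

Your trigger is EGF, which rapidly drives calmodulin off KSR1 in these fibroblasts and keeps it off for at least ten minutes. Active CGS9343B leaves the resting complex alone but stops that departure. Equal bands are therefore just what a good lot should give, and you could end up discarding it for working.

You need vehicle-treated cells that also get EGF. Check first, with harvests at 0, 1, 5 and 10 minutes, that your EGF really does clear calmodulin from KSR1, since dead growth factor would give equal bands too. Keep 1 mM calcium in the lysis and wash buffers, because chelation abolishes binding. The released protein won't rebind enough during the incubation to erase the contrast.

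Then test vehicle and the new lot, both resting and stimulated, on three separate occasions, expressing calmodulin relative to precipitated KSR1. Accept the lot if resting binding is unchanged and, after EGF, the treated cells keep their complex while the vehicle cells lose theirs.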